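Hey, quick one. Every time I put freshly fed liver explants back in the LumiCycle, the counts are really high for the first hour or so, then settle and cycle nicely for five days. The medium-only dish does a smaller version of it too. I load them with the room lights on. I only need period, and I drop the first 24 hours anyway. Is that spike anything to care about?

No, that spike is harmless for what you're measuring. It is mostly delayed luminescence: the plastic dish and medium glow for a while after exposure to room light, which is why your medium-only dish does it too. The extra signal from the explants probably comes from the tissue's own afterglow, plus its response to fresh luciferin, feeding and rewarming.

It's gone long before your 24-hour cutoff, and the four or so clean cycles remaining are enough for a period estimate. Just exclude that first day before baseline subtraction, so the spike can't distort the detrending, and use the same fitting window for every dish. Feeding can reset liver phase, so keep the interval between feeding and loading consistent too.

If you ever need the early hours, load under dim light and keep the dishes warm. Otherwise, carry on as you are.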